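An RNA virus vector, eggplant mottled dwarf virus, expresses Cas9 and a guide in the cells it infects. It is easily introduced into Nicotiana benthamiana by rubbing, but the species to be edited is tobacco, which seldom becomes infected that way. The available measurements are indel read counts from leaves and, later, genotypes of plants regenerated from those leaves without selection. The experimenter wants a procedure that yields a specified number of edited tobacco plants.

Use tobacco as the rootstock, inoculate an N. benthamiana scion after seven days of healing, and regenerate at least twice as many shoots as leaf editing alone suggests.

To see why, let f be the fraction of tobacco cells infected and e the fraction of target copies edited within them. Leaf editing, measured as indel reads over total reads, is approximately L = f × e. For a given guide, better delivery should raise f. Source-sink reasoning favours a tobacco scion, but it describes the direction of transport and does not determine how much tissue becomes infected. Rootstocks give roughly threefold higher L, probably through larger f. This explanation is unproven and the evidence is narrow, so compare both orientations for another virus or host.

Regeneration then samples the cells unevenly. Uninfected cells apparently form shoots more readily, leaving an edited plant fraction of about L/2. That factor is a rule of thumb, which your first genotypes can check. Obtaining k edited plants therefore takes about N = 2k/L shoots, plus a margin. With k = 10 and L = 0.5, N is 40. Complete knockouts require more.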